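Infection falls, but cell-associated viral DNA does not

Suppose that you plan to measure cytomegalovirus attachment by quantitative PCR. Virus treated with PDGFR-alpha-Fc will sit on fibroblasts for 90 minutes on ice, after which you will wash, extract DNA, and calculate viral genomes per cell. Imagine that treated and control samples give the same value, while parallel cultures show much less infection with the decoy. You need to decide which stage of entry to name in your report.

Do not rule out attachment yet. At 37°C this decoy halves the TB40-derived particles that fibroblasts retain. Its apparent lack of effect on ice is weakly supported and comes from unmatched conditions. Reading out by PCR does not help, because the binding still takes place in the cold. The essential fix is to measure warm and cold binding side by side.

1. Divide one virus stock among decoy, buffer and inactive control protein, and preincubate for two hours. Use the same dose everywhere.
2. For each treatment, expose cells on ice for 20 minutes and for 90 minutes. Wash and harvest immediately.
3. Expose two further sets for 20 minutes at 37°C. Wash and harvest one immediately. Replace the inoculum on the other with medium containing the same treatment, and wash and harvest 100 minutes later.
4. Normalize viral genomes to a cellular gene, then divide each treated value by its control from the same condition.
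5. Run coverslips through the same conditions, with capsid and envelope labeled separately, because total DNA cannot show whether a particle has penetrated. Count all particles per cell and score envelope-free capsids as penetrated. After the chase, expect the decoy to cut the penetrated fraction to about a quarter of control.
6. Multiply the treated-to-control ratios for particle count and penetrated fraction to estimate relative capsid delivery. Half the particles at a quarter of the penetration would give about one eighth.

Report any penetration defect separately, and let the timing of the deficit decide the rest. If it is present immediately at 37°C but absent on ice, report impaired attachment that the cold assay misses. If it emerges only after the chase, report loss of bound virus by detachment or degradation. If it shows on ice at 20 minutes but not at 90, shorten the cold incubation. If no condition shows a deficit, keep your existing binding assay.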